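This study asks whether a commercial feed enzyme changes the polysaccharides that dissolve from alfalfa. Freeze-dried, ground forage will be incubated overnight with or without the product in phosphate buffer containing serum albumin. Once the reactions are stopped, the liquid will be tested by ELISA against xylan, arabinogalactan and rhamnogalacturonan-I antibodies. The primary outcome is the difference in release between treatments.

Sample handling. Reactions will be stopped by chilling. With un-pretreated biomass, even 5 minutes at 95 °C can erase much of the soluble arabinogalactan and rhamnogalacturonan-I signal. Precipitation of protein-bound glycans is the likely cause, so boiling after removing the forage is no safe alternative.

Tubes will spend 5 minutes on ice, followed by 15 minutes at 4,000 × g and 4 °C. Supernatants will pass through low-binding 0.2 µm filters and be snap-frozen in single-use portions for storage at −80 °C. We will thaw them on ice and coat at a common dilution.

Validation. Support for this precaution is limited to grasses, and albumin may contribute to the loss. We will therefore heat additional enzyme-free replicates and compare them with unheated ones, since uniform heating would hide any effect. Heat will be permitted only for antibody groups that agree within replicate variation.

Because chilled enzyme can resume work on drying plates, we will also coat a clarified control containing soluble xylan, with and without freshly added enzyme. If the enzyme lowers the signal, xylan will be read from heat-inactivated portions, and pectins and arabinogalactans from unheated ones.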